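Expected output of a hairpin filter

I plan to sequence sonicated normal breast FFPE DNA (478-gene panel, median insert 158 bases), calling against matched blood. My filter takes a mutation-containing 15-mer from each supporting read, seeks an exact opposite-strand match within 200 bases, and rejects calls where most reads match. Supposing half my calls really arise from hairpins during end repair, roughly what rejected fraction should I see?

A hairpin artifact forms when a single-stranded end folds back onto a nearly complementary stretch of the same molecule and is extended or repaired using that stretch as template. The apparent mutation is therefore a copy of nearby sequence in reverse complement, which is what your filter looks for.

Could the partner lie beyond 200 bases and be missed? Both arms must sit on one physical fragment for it to fold. With a median insert of 158 bases, most fragments are too short to hold arms that far apart, and even on longer molecules, short loops close more readily than long ones. The window should therefore cover nearly all of these events, and widening it would add little.

Accidental matches should be negligible. There are about a billion possible 15-mers and only about 400 positions to search, giving roughly four chance matches per ten million searches in random sequence. Repetitive sequence raises that, but is unlikely to shift the total much in a gene panel. Occasional sequencing errors will spoil individual exact matches, which your majority rule tolerates, while a few true artifacts will escape because the 15-mer extends beyond the copied or paired stretch.

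If half your calls come from these hairpins, you should see roughly half rejected, probably a little under 50%.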